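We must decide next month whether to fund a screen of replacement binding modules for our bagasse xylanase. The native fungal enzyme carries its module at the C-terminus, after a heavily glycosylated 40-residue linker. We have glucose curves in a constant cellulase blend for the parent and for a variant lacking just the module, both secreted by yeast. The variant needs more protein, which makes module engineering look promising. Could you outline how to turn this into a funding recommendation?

Make the catalytic domain without its linker before committing any money. Your variant's exposed glycosylated tail may itself impair bagasse hydrolysis, making the module look several times more valuable than it is. Support for this effect is patchy, so test it on your protein.

1. Using a structural model, place the stop a few residues downstream of the last catalytic helix. Trimming harder may weaken the fold.
2. Produce all three forms in your yeast, check their melting points and digest well below the lowest. Normal stability or xylan activity will not clear the tail of suspicion.
3. Run molar dose series spanning at least a hundredfold in your blend at plant solids. Interpolate equal-glucose doses at one time, for several targets, with error bars.
4. Calculate bare domain/parent for the net benefit of module and linker, and existing variant/bare domain for the tail's penalty.

Base the recommendation on the first ratio. If it stays large, your argument for the screen survives. If it approaches one, your present gap mostly reflects the tail and does not justify the spending.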